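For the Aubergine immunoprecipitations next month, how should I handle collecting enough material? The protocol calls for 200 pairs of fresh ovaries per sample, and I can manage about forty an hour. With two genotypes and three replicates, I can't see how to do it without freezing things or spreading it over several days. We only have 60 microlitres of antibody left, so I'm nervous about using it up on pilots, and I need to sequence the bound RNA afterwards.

Spread it out and freeze them, as Aub IPs generally work well from frozen ovaries. Yeast young females for two days, dissect into ice-cold PBS, and every 20 to 30 minutes drain, snap-freeze and store at −80°C. Collect both genotypes each session, keeping replicates from independent bottles. Homogenise straight into cold lysis buffer with protease and RNase inhibitors.

You may not need all thirty hours, since 50 pairs often gives enough RNA. Compare 50 fresh with 50 frozen pairs using 2 to 3 microlitres of antibody each, checking for Aub by western and 23 to 29 nt RNA by end-labelling or a trial library. That leaves 8 microlitres per sample and a reserve.

If frozen recovery is poor, process one fresh replicate of both genotypes daily. Save 5% of each lysate as input.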